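Anyone who grinds up whole regions of a wood-eating insect's gut may conclude that the midgut has the greatest capacity to digest wood. Yet much of its enzyme can lie in the wall, where it probably never meets the particles. Assaying the contents separately can put the hindgut first.

Microscopists face a comparable difficulty with a fluorescent probe of membrane tension. A cell's underside shows a rim of high readings even where it is retreating, probably because the optical slice includes free membrane curving up from the glass. The mechanisms differ, but each measurement takes in adjoining material and assigns it to the object of interest.

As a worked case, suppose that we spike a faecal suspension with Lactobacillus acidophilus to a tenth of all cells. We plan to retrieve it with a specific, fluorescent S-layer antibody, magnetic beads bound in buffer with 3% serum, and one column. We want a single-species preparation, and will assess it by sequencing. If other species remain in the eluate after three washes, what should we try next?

The column retains a labelled cell together with everything joined to it. When a method cannot divide an object from its surroundings, repeating it tends to reproduce the error. Here the lactobacilli are the gut contents, and adhering bacteria are the wall that comes with them. The antibody will seem to recognise more species than it does, and a good reagent might be discarded. A microscopist can omit the rim from the analysis, but a preparation requires physical separation, as the gut does.

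Other species can ride through the column on L. acidophilus, apparently held by surface proteins, and a strainer or second column is unlikely to dislodge them. Try digestion. Once antibody and beads are bound, wash away the serum, which inhibits trypsin, and incubate the pellet in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C before loading. Surprisingly, fluorescence and magnetic retention can survive this. Run an untreated portion alongside, sequence both eluates, and shorten the digestion if target recovery falls.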